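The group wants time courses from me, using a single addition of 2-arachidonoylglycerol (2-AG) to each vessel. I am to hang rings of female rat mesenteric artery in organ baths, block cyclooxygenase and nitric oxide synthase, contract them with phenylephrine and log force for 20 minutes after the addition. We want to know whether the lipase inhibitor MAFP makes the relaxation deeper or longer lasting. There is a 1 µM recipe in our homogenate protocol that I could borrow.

That recipe was written for tissue with no tone to lose, whereas my entire measurement depends on a steady contraction. In these arteries, MAFP above 30 nM may cause relaxation without any 2-AG. A gradual decline of that kind would look just like a prolonged response, and switching from cumulative additions to a single one does nothing to prevent it.

I don't need that much anyway, since 30 nM enhances 2-AG relaxation in this vessel. I'll use that with a 40-minute incubation.

My first baths will go to a few pairs of contracted rings, one with MAFP alone and one with the same amount of solvent. They must run for the whole hour, covering both the incubation and my 20-minute recording, because late drift matters most for a question about duration.

Should the MAFP rings lose more force, I'll step the concentration down and try again. Should they hold as well as their partners, I'll stay at 30 nM and compare the area under the relaxation time course between treated and solvent rings.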